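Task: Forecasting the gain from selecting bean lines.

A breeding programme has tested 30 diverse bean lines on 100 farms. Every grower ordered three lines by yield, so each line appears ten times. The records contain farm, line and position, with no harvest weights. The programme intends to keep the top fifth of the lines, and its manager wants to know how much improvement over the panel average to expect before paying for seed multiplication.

Likely fault: The forecast can be too pessimistic even when the right lines are chosen. Expected gain is approximately selection intensity × square root of heritability × genetic standard deviation (SD), so it inherits any shortfall in that SD.

Cause: Lines that seldom lose or seldom win have very imprecise scores. Weighting by precision all but discards them, leaving a panel that looks too uniform.

First check: Compare replication with the plausible ratio of genetic to residual SD. Under two, around 30 farms per line are generally enough. From about two upward, over 100 may be required. Ten gives no such assurance.

Procedure:

1. Estimate line means m with a Thurstonian ranking model, using normal errors, unit residual variance and one reference mean set to zero.

2. Take covariances from the inverse observed information matrix. Choose quasi-variances q to minimize the sum of [log(qi + qj) − log Var(mi − mj)]² across pairs.

3. Graph q against m. Moderate curvature is expected, whereas runaway tails signal underestimation despite convergence. Flag lines that finish first everywhere or last everywhere, because their means have no finite estimate.

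4. Estimate genetic variance by REML from mj = intercept + gj + ej, treating g as random and weighting by 1/q.

5. Compute Cullis heritability, 1 − v/(2 × genetic variance), with v the average prediction error variance of differences between lines. Results under roughly 0.25 are unreliable and possibly too high.

6. Calculate gain with an intensity of about 1.4 for the top fifth. The answer is in residual SD units.

7. Generate artificial yields for the same layout, reduce them to ranks and repeat the analysis, tracking bias and fitting failures. Include true SDs well above the fitted one, which could otherwise make ten farms look adequate.

Remedy: If the spread is poorly recovered, select on order and withhold the forecast until more farms are added. Removing flagged lines also trims the spread, and no general correction factor is available. The replication thresholds come from single-environment simulations of a normal trait, so rely on step 7 for your own design.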